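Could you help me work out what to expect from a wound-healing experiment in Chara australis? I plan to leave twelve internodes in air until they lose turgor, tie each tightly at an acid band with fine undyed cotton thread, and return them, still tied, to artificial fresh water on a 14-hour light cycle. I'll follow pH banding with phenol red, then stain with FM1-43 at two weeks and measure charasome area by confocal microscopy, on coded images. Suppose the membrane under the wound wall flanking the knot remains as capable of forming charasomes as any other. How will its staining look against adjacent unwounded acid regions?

The thread stays on for the whole two weeks, which catches my attention because charasomes depend on photosynthesis and regress in darkness. Could the knot shade them away? That would take deep shade over the area you measure. Fine, undyed cotton is translucent when wet and scatters much more light than it absorbs. It covers only a fraction of a millimetre, whereas an acid band typically runs for millimetres, and the membrane you care about lies beside the knot, open to the light. Streaming also supplies that region with products from well-lit chloroplasts nearby. Shading is therefore too slight to change the prediction.

If the membrane is fully capable, the healed flanks should look much like the neighbouring acid regions, with bright FM1-43 spots and patches covering a similar fraction of the surface. Two weeks on a 14-hour light cycle should be ample for them to form. Expect a wound-to-neighbour area ratio near one, with the usual patchiness, and compare the regions within each cell using your phenol red map.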